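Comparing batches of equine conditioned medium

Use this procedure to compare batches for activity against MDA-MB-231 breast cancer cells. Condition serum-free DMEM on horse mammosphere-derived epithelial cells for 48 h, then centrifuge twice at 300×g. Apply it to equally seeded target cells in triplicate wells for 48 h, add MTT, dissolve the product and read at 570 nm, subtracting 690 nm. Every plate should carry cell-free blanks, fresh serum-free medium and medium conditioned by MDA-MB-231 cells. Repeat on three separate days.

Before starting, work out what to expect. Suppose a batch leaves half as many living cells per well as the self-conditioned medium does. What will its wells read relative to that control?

What I actually measure at 570 nm is formazan, made when living cells reduce MTT. The signal is therefore roughly the number of living cells multiplied by their average reducing activity, provided the wells are within the linear range.

Could the horse medium change that activity per cell? Slower metabolism would lower the reading even if no cells were lost, while enlarged, arrested cells could raise it. Here, though, the halving of living cells is given. To erase that difference, each survivor would have to reduce twice as much dye, and to bring the reading to a quarter, each would have to reduce half as much. Nothing described points to a shift that large. Both groups are serum-free and receive previously used medium, so much of the general metabolic stress is shared.

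I also wonder whether something else could make formazan. Two spins should remove nearly all intact horse cells, and secreted reductants in dilute culture medium are unlikely to rival a well of living cells. If the batch were inactive, I would expect a reading close to the self-conditioned control. The 690 nm subtraction and cell-free blanks deal with ordinary optical background.

I expect the wells to read about 0.5 times the self-conditioned control after background subtraction, so a control of 0.8 would give roughly 0.4. That is a suitable basis for comparing batches, although the reading alone would not tell me whether the missing cells had died or had never been produced.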